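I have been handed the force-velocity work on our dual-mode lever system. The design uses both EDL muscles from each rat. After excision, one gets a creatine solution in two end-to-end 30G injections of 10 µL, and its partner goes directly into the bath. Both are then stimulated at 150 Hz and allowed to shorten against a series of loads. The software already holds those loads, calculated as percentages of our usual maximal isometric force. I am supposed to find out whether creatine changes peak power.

My first concern is that only one side gets punctured. Pairing removes differences between rats, but it leaves the needle completely confounded with creatine. I would like to dismiss a needle that thin, yet two lengthwise passes can take away about 30% of an EDL's maximal force with no fluid at all. Using a lever will not change that, and 150 Hz is right where the deficit shows. A healthy twitch would not reassure me.

The stored loads are wrong too. If an injected muscle makes 0.7 of our usual force, a load set at 70% of usual is its entire capacity. It would barely shorten, and I might conclude that creatine had ruined it.

Here is what I will do.

1. I will pilot untreated, dry-needle and vehicle muscles, with the same delay from excision to testing, and measure isometric force at 100–200 Hz.

2. I will compare dry-needle with untreated for the puncture cost, and vehicle with dry-needle for the fluid cost. I expect both punctured groups near 0.7 of untreated. That number is not widely confirmed, so my own ratio takes over, and I will not assume it applies to power.

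3. I will check that untreated muscles reach our normal force. If vehicle is much weaker than dry-needle, I will look into the solution and volume.

4. I will standardize the number, length and direction of passes. If I need stronger muscles, I will try shortening or dropping a pass first, since less fluid is unlikely to help.

5. In the main series, I will inject the partner muscle with vehicle and randomize the sides.

6. I will set loads from each muscle's own post-injection maximum.

7. I will compare peak power between creatine and vehicle within each rat. I will also report absolute specific force beside the untreated values, so readers can see what delivery cost.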